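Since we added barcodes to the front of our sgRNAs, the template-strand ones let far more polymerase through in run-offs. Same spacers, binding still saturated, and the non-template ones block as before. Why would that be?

The barcode's unpaired 5′ tail is the likeliest cause. With template-strand guides, polymerase arrives at the PAM-distal side and peels the guide off from its 5′ end. A dangling tail probably helps that start, so dCas9 is evicted despite saturated binding. With non-template guides, it meets the unchanged PAM-proximal side.

1. Compare unextended guide with two unrelated barcodes on one spacer, in a single-round run-off. If both leak, the extension itself is responsible. If only one does, check it for pairing with the spacer or adjacent DNA.
2. Move the barcode to the 3′ end or scaffold tetraloop, then recheck binding and blocking.
3. If it must stay at the 5′ end, switch to non-template targets. Shortening it may not help, so test that first.

For a stronger template-strand block, replace the barcode with a 5 to 7 nt inverted repeat that pairs with the displaced DNA strand, bridging the bubble.

Leave out GreB if you can, since it promotes passage from the PAM-distal side.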